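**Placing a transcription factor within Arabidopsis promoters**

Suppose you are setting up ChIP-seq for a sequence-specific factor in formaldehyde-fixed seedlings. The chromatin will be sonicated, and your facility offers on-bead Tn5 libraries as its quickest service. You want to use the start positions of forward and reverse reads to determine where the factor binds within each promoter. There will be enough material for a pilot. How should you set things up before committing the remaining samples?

**Risk.** Locating a site this way requires forward 5′ ends on its left and reverse ends on its right. In crosslinked, sonicated yeast chromatin, tagmentation puts many ends on the wrong side and gives worse end resolution than ligation. The evidence comes from a few sequence-specific factors, chiefly Ume6. Whether plants behave alike is unsettled, so use ligation unless a pilot supports Tn5.

**Procedure**

1. Sonicate to 100–500 bp and perform duplicate ChIPs.
2. Split each ChIP. Tagment one half on the beads, and ligate adapters to the sonicated ends of the other.
3. Match size selection and sequencing depth so that the comparison is fair.
4. Choose strongly bound, isolated motifs. Nearby sites would put legitimate ends on the apparent wrong side.
5. Plot each strand's 5′ ends in both 200 bp and 2 kb windows. The narrow window alone hides broad shoulders.
6. Subtract background and calculate, over the same window for each library: wrong-side fraction = (forward ends right of the motif + reverse ends left of it) / all ends.
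7. If tagmentation's fraction is consistently higher, use ligation. If both are similarly low, keep tagmentation for locating sites. If both are high, examine background, clustered sites and read handling before choosing.
8. With the chosen preparation, shift each strand inward by half the distance between the forward and reverse peaks, and take the summit.

**Limits.** The pilot detects mixing. It does not identify the cause or rule out Tn5's sequence bias, which skews occupancy estimates. Don't rely on changing the enzyme, either. In yeast, extra Tn5 barely reduces shoulders, and they remain prominent with commercial enzyme.

**Decision.** For near-base resolution with little shouldering, use ChIP-exo 5.0, which ligates the first adapter before exonuclease trimming. Otherwise follow the pilot, and if you cannot run one, ligate.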